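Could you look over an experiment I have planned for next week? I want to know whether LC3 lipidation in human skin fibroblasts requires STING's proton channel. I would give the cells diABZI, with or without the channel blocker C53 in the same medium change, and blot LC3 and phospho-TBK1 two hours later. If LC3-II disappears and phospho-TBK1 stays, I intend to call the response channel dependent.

That pattern would not isolate the channel. In fibroblasts, C53 given alongside diABZI keeps STING from reaching the Golgi while TBK1 is still phosphorylated, and most LC3 puncta form on vesicles beyond the Golgi. Labs disagree on this trafficking block, so check it at your dose.

Stain STING and GM130 over 0–120 minutes to find Golgi arrival, and add C53 then, before lipidation develops. Image and blot four groups: diABZI alone, C53 alone, both together and delayed C53. Count lost LC3-II toward channel dependence only where STING enters and exits the Golgi.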